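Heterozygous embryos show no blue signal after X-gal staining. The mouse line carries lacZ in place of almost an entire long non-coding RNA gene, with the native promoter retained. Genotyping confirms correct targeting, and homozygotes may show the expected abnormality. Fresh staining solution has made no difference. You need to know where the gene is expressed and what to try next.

The allele may be a good knockout and a failed reporter. A retained promoter, correct targeting and a phenotype do not establish that lacZ is expressed. Replacement from exon 1 might remove regulatory or splicing elements, although this explanation is untested.

1. Map the breakpoints before spending more time on reagents. Determine whether exon 1 and the first intron survive.

2. Check the record of this exact allele, including which line produced each published image. At Hotair, the faithful tail bud and genital tubercle pattern belongs to the allele starting in exon 2. The near-complete replacement alters the tail vertebrae but does not report. Expect little or no specific staining if your design matches a failed reporter, and regard an untested design as unvalidated.

3. Stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, together with wild-type littermates and a proven lacZ line. Allow "no specific staining" as a score. If the proven line is blank, repair the procedure first.

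4. Look for the endogenous RNA in stage-matched wild types. If it is also absent, try other ages or inducing conditions. If it is present and the positive control stains, blank heterozygotes point to the allele.

5. If the allele is at fault, keep it for phenotyping. Obtain the expression map by in situ hybridization, or build and validate a replacement from exon 2 onward, giving lacZ its own start codon and Kozak consensus. That design is also preferable when a neighboring gene may share the promoter. Its retained RNA could remain functional, so use both alleles and compare their phenotypes if you need a sure null as well as a reporter.

Exon 1 replacements do not generally fail. Direct evidence of failure comes from one locus and supplies no failure rate, so leave an already validated reporter as it is.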